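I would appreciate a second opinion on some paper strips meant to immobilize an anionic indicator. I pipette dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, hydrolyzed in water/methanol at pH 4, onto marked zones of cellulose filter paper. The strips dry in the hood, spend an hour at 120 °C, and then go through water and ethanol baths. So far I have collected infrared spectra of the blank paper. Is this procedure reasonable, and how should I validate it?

Your procedure is reasonable. With this reagent, I always look at where the first wash falls. If it precedes the oven, cellulose treated at pH 4 can lose nearly everything, probably because little has condensed. For suspended fibrils, the remedy is a daylong reaction around pH 8. Your strips are already cured when they enter the baths, so that concern does not apply, and a higher pH could put particles in your spotting solution.

1. Continue making fresh solution at pH 4, and pipette the same volume onto each zone.
2. Spot control strips with acidified solvent alone.
3. Dry, heat, and wash both sets in your present order.
4. Compare their infrared spectra for extra alkyl absorption around 2850 and 1467 cm⁻¹.
5. Apply the indicator, rinse equally, and check that treated zones keep more color than controls.

If both checks pass, go ahead with the full set. Test stored strips separately if they will face prolonged alkaline conditions, since surviving ethanol does not establish alkali resistance.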